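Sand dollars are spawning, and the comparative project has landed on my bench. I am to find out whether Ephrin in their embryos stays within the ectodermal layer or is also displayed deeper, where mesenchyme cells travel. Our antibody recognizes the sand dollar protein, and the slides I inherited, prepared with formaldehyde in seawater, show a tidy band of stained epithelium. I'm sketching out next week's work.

That band could be incomplete. In sea urchins, routine formaldehyde and methanol both spare ectodermal staining yet lose the basal cytonemes where most Ephrin signal resides. Cytoskeleton-stabilizing PEM keeps them.

I don't know that sand dollars behave likewise, so I'll split a culture. Half gets our usual fixative. Half, well drained, gets 20 minutes in a trial PEM mix (4% formaldehyde, 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8). I'll compare basal projections by phalloidin, then judge the ligand's depth only in a preparation that retains them.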